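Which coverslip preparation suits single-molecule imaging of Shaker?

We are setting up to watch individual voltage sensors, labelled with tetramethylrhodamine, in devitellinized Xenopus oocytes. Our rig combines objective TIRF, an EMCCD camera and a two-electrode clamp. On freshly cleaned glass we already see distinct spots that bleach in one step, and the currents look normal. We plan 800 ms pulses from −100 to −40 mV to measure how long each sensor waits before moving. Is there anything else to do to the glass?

Most people would use it bare or block it with BSA and trust the voltage monitor, but that leaves almost no saline under the molecules being watched. Their membrane charges through a large resistance, which inflates the waiting times while the electrodes look perfect. BSA makes the glass less tacky and gains you just a few nanometres.

You want the oocyte resting on a swollen polymer that ions can pass through, less than about 100 nm deep so that the dyes are still excited. High-molecular-weight polyethylenimine does the job, surprising as that is for a cationic coating. Dissolve the 750,000 grade at about 8.6 mg/mL in saline at pH 7.4, leave it on the clean glass for 30 minutes and rinse repeatedly. Keep the chamber filled as you settle the peeled cell onto it.

Then stain spare oocytes with di-8-ANEPPS and step them on both treated and untreated coverslips. The footprint should charge several times faster than the shortest wait you care about. Make sure that spots remain visible and that their average matches the macroscopic signal. The evidence covers long pulses like yours, so check any very fast events with cut-open fluorimetry.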